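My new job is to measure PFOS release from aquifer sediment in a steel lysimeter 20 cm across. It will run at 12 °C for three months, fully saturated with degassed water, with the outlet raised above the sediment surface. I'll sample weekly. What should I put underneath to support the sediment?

Any packing adds supposedly idle surface, where a trace solute might collect. Microscopists meet this when protein intended for the nucleus sticks to remnants of cytoplasm and distorts their import measurements. With PFOS, a drained sand bed can hold back breakthrough by around 65 mm of drainage per centimetre, making release look small.

But that requires air in the pores, because the PFOS accumulates at air-water interfaces and only slightly on quartz. My raised outlet keeps the entire base submerged, and degassed water won't shed bubbles. Those interfaces won't be there.

An ordinary washed quartz bed will do. I'll lay about 3 cm, pack the sediment on top, and read the weekly effluent as the sediment's release.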